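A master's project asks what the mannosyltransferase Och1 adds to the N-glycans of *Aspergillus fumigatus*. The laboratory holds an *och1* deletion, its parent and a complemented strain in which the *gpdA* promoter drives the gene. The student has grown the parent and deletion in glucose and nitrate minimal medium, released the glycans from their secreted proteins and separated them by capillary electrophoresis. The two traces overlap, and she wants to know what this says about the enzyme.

Start from how a peak arises. The cell must carry the gene, express it, make an active enzyme and secrete the modified protein. Each trace is therefore a sum:

Parent = core glycans + Och1 products made in this medium + medium background.

Deletion = core glycans + medium background.

If the parent makes no Och1 products, the traces match however capable the enzyme is. That is the difficulty here. Wild-type *A. fumigatus* makes detectable Och1-dependent glycans in Sabouraud broth but not in minimal medium, probably because expression depends on the medium. A blank can reveal background, but no correction can recover a product that was never made. The procedure follows from this.

1. Prepare Sabouraud broth with 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, at pH 5.6. Add no yeast extract, which brings foreign mannoproteins.
2. Grow all three strains in one batch for three days at 37 °C, with minimal medium cultures alongside.
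3. Profile glycans from total secreted protein, processing uninoculated broth identically to measure background.
4. Locate the cores with Man5GlcNAc2 to Man9GlcNAc2 standards, allowing for one galactofuranose on most. Search for extra peaks, continuing well beyond Man9.
5. Assign a peak to Och1 if the parent has it, the deletion and blank lack it, and complementation restores it.

The *gpdA* strain frees expression from its usual control, although it may exaggerate amounts. If it alone has extra peaks, the enzyme works and the medium probably fails to induce it, so try others. If all three match, check expression and consider redundant enzymes.

The evidence is limited to one strain background and two media, so let your own parent confirm the effect. Finally, verify outer chains by mass spectrometry and mannosidase digestion, since migration establishes neither composition nor linkage.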